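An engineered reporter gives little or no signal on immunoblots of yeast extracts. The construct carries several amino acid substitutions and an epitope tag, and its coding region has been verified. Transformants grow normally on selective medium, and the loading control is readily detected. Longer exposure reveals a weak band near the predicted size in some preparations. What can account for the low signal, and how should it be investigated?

The likeliest explanation is that the substitutions destabilize the protein, which is then degraded. A correct sequence and a good loading control don't establish that the reporter folds or accumulates. Start by blotting it beside the unsubstituted version with the same tag, vector and promoter, using log-phase cells extracted directly with TCA or by alkaline lysis and boiling in SDS.

- If only the substituted version is weak, suspect instability. Growth at 25°C or recovery after proteasome inhibition (50 to 100 µM MG132 in a pdr5 deletion) supports this. Restore substitutions in groups or use a more stable scaffold.
- If direct extraction restores the band, the protein was being degraded or pelleted during preparation, which would explain the variability. Compare total, supernatant and pellet, and keep the stacking gel for transfer.
- If both versions are weak, test detection with a known protein carrying the same tag. An antibody against the reporter itself can reveal a clipped tag, in which case move the tag to the other end.
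- If detection works but both remain weak, check mRNA by RT-qPCR, along with the promoter, induction conditions and codon usage. Try a stronger promoter or a 2 micron vector.

Include an empty-vector lane, since the faint band may be a cross-reacting protein. If it is specific and the design can't change, concentrate it by immunoprecipitation.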